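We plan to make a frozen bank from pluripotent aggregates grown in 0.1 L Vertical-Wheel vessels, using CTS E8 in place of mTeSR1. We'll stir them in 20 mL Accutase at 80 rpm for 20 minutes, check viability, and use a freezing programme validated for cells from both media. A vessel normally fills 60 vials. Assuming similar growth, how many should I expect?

Freezing injury is the obvious concern, but your programme is already validated for both media.

Look earlier, where everything passes through a forceful treatment before anything is counted. Such treatments remove the vulnerable portion and leave no trace of it in the measurement. People counting bacteria on roots meet this when washing tears away loose biofilm, making heavily colonized roots seem ordinary. In your vessel, cells that rupture or become tangled in DNA would be the missing portion, so 60 vials may be optimistic.

Changing medium can cost 30–70% of the cells during stirred dissociation, even with viability above 80%. CTS E8 is liable to fall at the worse end, which would leave just under 20 vials, although the evidence is narrow and your line may differ.

Try a spare vessel first. Take 3 mL while the aggregates are suspended, pellet it, and digest in 1 mL Accutase for 20 minutes at 37°C, flicking periodically and triturating last. Calculate the vessel's contents from that count and compare your actual harvest. A large gap despite matched enzyme time probably means shear. If recovery is below your mTeSR1 range, make this bank in mTeSR1.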